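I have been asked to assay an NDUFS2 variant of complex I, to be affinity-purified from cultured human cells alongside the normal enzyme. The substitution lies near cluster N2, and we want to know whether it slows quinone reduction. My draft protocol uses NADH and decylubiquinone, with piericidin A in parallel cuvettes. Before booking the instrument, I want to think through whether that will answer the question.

The subunit and the assay remind me of a problem with Yarrowia enzyme. There, the alternative dehydrogenase NDH2 can travel through purification with complex I, and its piericidin-insensitive NADH oxidation makes an inactive mutant look active and resistant. Deamino-NADH largely removes that rate because NDH2 uses it poorly.

What decides the matter for me is the source of the protein. Mine will come from human cells, and mammals lack NDH2. Neither the position of the substitution nor the choice of column can bring along an enzyme that the cells do not make. My draft is fine as it stands.

I will use equal amounts of variant and normal enzyme with 200 µM decylubiquinone, start with 200 µM NADH, and run each with and without 1 µM piericidin A. I will convert the fall in absorbance at 340 minus 380 nm using ε = 4.81 mM⁻¹ cm⁻¹. I am booking the instrument for the NADH assay and will report the variant's piericidin-sensitive rate relative to that of the normal enzyme.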